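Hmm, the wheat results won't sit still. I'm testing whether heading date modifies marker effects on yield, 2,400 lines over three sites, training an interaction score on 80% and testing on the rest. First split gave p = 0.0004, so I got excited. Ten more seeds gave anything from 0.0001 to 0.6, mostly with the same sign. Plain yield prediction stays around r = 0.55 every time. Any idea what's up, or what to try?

My best bet is a modest signal in an underpowered test. Your p-values correspond to z-scores of about 0.5 to 3.9 in size, roughly the scatter expected around a mean of 2. Interactions need far more data than main effects, so 480 test lines can give stable yield prediction and erratic interaction tests. The splits share data, so matching signs aren't replication.

I'd switch to five-fold cross-fitting, repeated about 20 times, and use the mean interaction statistic. Get its p-value by rerunning everything on 500 to 1,000 simulated yield sets that preserve additive genetics, heading date effects and site-specific effects and variances, but have no interaction.

First, check three things that could add instability:

- A few very early or late lines may dominate. Inspect their influence on the coefficient, then try winsorising heading date and using HC3 errors.
- One site may drive it. Centre heading date within site, add score × site, and compare the estimates by site.
- Particular families may carry it. Keep relatives, and all records of a line, in the same fold, then drop each family in turn.

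If it stays borderline, test known Ppd, Vrn and Rht loci, or your additive yield score × heading date, which need much less estimation. Include heading date squared, since an optimum heading time can mimic an interaction.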